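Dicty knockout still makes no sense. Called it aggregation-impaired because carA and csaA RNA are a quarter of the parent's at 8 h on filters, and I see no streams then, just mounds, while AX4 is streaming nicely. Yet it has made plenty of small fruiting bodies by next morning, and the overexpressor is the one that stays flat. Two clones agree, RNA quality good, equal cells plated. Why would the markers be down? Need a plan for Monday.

Your knockout is probably developing early. Mounds come after streams, so at 8 h it is ahead of AX4, and carA and csaA normally fall after aggregation. Small fruiting bodies and a flat overexpressor also fit a gene that restrains development.

For Monday:

1. Harvest AX4, both knockouts and the overexpressor at about 2 million cells per ml. Keep them below 4 million over the weekend, since crowding induces early genes. Wash and plate together at your usual density.
2. Photograph hourly from 2 h, ideally with overnight time-lapse, recording first streams, mounds, tips and fruiting bodies. A parallel non-nutrient agar plate makes streams easier to see.
3. Collect RNA every 2 h from 0 to 12 h. Measure carA and csaA, plus the later markers ecmA and pspA, against rnlA. Test the later markers on your existing 8 h RNA first, as early expression would be a quick clue.

Earlier peaks and earlier tips would confirm precocious development. If the markers are already raised at 0 h, suspect premature exit from growth and repeat from sparser cultures. If they stay low throughout and mounds form without ever streaming, consider a cAMP relay defect, and test whether 50 nM pulses every 6 minutes for 5 h in suspension restore expression.

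Drop the label aggregation-impaired for now, and compare strains at matched stages as well as matched times.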